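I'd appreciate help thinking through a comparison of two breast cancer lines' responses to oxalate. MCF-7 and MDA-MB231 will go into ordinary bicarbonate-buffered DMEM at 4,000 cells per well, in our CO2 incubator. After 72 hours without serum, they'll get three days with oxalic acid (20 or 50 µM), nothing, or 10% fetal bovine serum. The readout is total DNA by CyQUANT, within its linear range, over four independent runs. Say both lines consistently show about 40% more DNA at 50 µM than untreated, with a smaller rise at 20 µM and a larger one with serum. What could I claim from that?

My first thought is what oxalic acid does to the medium. At 50 µM it adds only 0.1 mM of protons against roughly 44 mM bicarbonate, so acidification is negligible. It can bind at most about 3% of DMEM's 1.8 mM calcium, too little to explain a 40% change. The mixture is probably near calcium oxalate saturation, so a few microcrystals could form. That would affect which form of oxalate is active, but the effect would still belong to the treatment.

Could the signal be false? I would remove the medium before standard CyQUANT lysis, leaving little oxalate, and traces of crystal are an implausible source of that much fluorescence. The dye responds somewhat to RNA, but DNA dominates, and the assay is within its linear range.

I then wonder about the cells lost with that medium. After six days without serum, some untreated cells will probably have died or detached, so better survival or attachment could contribute substantially to the difference. A shift towards S or G2 could also add DNA per cell. These possibilities limit the mechanism I could name without undermining the measurement.

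I would therefore claim that oxalic acid at 20 to 50 µM produces a dose-related increase in DNA content in serum-starved cultures of both lines, reaching about 40% over untreated and remaining below the serum response. That most likely means more cells and is consistent with growth stimulation, with no evident difference between the lines. To claim increased division specifically, I would add a plate harvested at the start of treatment and measure EdU incorporation.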